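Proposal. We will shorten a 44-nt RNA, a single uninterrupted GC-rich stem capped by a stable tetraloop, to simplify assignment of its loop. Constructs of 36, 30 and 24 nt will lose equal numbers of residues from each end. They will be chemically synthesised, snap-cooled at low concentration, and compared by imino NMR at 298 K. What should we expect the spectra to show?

Review. A few widely spaced truncations can mislead when the cuts leave pieces that interfere with the rest. In multidomain RNAs, an intermediate fragment can misfold while a shorter one is native, probably because an orphaned strand pairs in the wrong place.

That requires a cut which separates a retained strand from its partner, or otherwise disturbs contacts between parts of the fold. This molecule has one continuous stem, and each cut removes complete base pairs from its open end. Even the smallest construct keeps ten pairs beneath a stable loop, which is ample at this temperature.

Expect signals from the deleted pairs to vanish, those near the new end to shift or weaken through fraying, and the loop and upper stem to stay put. Make the three constructs as proposed.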